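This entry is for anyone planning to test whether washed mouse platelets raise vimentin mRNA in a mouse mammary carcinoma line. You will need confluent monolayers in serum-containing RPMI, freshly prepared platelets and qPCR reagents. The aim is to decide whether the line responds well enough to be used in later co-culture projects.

Most people try ordinary medium alone, which understates induction by human platelets in confluent TE11A cells in serum-containing DMEM. There, 2 mM EGTA strengthens it and over 3 mM nearly eliminates it. Mouse cultures need their own check.

1. Match EGTA to your medium's calcium initially, because 2 mM would be excessive in RPMI.
2. Plate replicates with and without EGTA, including no-platelet controls to reveal baseline shifts.
3. Add the same platelets immediately after EGTA, and allow 18–20 hours, since vimentin rises slowly.
4. Adopt EGTA if induction improves beyond scatter with baseline unchanged.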